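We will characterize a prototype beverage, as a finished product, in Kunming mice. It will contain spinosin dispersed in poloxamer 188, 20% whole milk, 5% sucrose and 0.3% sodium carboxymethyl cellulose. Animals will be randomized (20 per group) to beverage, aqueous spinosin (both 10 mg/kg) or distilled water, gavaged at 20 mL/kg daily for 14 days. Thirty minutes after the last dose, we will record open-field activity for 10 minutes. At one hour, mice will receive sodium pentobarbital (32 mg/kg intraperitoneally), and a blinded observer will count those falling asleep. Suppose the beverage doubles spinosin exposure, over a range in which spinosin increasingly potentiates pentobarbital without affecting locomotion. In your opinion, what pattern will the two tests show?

Your sleep count responds to anything that pushes a mouse past loss of the righting reflex at a near-threshold pentobarbital dose, so it is worth asking whether the milk and sugar could do that alone. Each dose supplies 4 mL/kg of milk and 1 g/kg of sucrose. That is roughly 0.1 mL of milk per mouse, with about 2 mg/kg of tryptophan, far below usual sedating doses and tiny beside its intake from chow. If spinosin were inactive, I would expect all three groups to look much alike. Besides, you are testing the finished product, so any small milk contribution belongs to its effect. You would need a spinosin-free beverage only to attribute the effect specifically to the dispersion.

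The open field could respond to stomach fullness as well as sedation. However, every group receives the same volume, with two weeks to get used to gavage, and the beverage supplies only around 1% of daily calories. That is unlikely to shift activity appreciably.

I expect similar open-field activity in all three groups, with the proportion falling asleep highest for the beverage, intermediate for aqueous spinosin and lowest for water, where few should sleep. Doubling exposure need not double the number of sleepers, and with 20 mice per group the gap between the spinosin groups may fall short of significance. The pattern would indicate stronger potentiation of pentobarbital by the beverage without detectable locomotor suppression.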